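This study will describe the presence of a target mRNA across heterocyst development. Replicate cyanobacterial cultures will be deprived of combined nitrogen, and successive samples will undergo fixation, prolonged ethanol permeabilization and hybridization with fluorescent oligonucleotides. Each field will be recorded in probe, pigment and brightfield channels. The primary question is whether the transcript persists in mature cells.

Sampling will cover 8–20, 24, 36 and 48 hours and will continue regardless of blank results. Labeling can lapse near one day and recover by two, so stopping early could miss persistence. These times are provisional for our conditions.

A scorer blinded to probe signal will assign stage from pigment loss and envelope thickness, so late positives will not default to the proheterocyst class. We will report labeled fractions by stage and time. Blanks will count as reduced expression only if a ribosomal RNA probe confirms access and an independent transcript assay agrees.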